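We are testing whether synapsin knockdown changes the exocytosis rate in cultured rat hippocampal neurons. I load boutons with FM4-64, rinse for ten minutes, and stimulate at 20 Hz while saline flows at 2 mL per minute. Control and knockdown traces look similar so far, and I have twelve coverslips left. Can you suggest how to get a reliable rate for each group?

Change the perfusate before using those coverslips. FM4-64 clings to membranes, so a vesicle can fuse and be retrieved still carrying dye, even under steady flow. Both groups may therefore look slower than they are.

Add a β-cyclodextrin scavenger, either Captisol or Advasep-7, at roughly 1 mM. Start it in the rinse and, most importantly, leave it running during baseline and all stimulation, together with glutamate receptor blockers.

Not every lab sees the same effect, so set aside cultures to test FM4-64 alone, FM4-64 plus scavenger, and FM2-10 plus scavenger. FM2-10 leaves membranes far more readily. If it gives no further speedup, each fusion probably empties the vesicle. If it does, fix clearance first.

Collect a few minutes of baseline, dropping runs that lose more than about 1.5% per minute. Close with 100 seconds at 20 Hz, subtract the residual, and normalize to baseline. Divide the loss rate in each 20-second window by its initial fluorescence, fitting one exponential only if that value holds steady. Interpret differences mainly as reserve vesicle recruitment, and analyze your earlier traces separately.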